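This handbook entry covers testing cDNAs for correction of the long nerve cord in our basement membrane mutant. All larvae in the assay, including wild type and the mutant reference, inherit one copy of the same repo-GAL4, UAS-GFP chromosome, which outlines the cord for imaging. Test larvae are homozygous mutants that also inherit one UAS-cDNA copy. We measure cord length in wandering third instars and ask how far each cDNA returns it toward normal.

A mutant reference misleads when it lacks a driver that itself changes the phenotype. That can happen with repo-GAL4, a lethal insertion in a glial differentiation gene. Here the reference already has the same driver chromosome at the same dose, so use the ordinary comparison.

1. Rear and stage the three groups together, because cord length changes with growth.
2. Select fluorescent, non-Tubby larvae, because a shortened body reduces cord elongation.
3. Measure coded images between fixed landmarks, so that expectations cannot shift the endpoints.
4. Subtract the test mean from the mutant reference mean and give the confidence interval. This estimates the shortening due to the construct, since the groups otherwise match.
5. Divide that difference by the gap between the mutant reference and wild type, which expresses it as a fraction of the defect in this imaging background. If the difference is near zero with a narrow interval, record no appreciable rescue.
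6. Follow up successful constructs with a UAS-only test and an independent driver, because leaky expression or expression elsewhere could also shorten the cord.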